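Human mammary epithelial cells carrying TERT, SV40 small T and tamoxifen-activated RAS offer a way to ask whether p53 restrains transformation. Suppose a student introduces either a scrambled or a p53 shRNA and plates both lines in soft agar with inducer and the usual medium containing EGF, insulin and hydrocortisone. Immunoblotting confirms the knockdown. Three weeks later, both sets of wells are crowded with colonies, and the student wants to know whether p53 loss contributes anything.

Replate with EGF, insulin and hydrocortisone withheld for the first three days. Wash the cells, omit all three from both agar layers and the overlay, and include inducer throughout. Restore the supplements on day 3 and feed normally thereafter. Continuous supplementation can let p53-intact cells form colonies, hiding the effect of knockdown. Brief deprivation suppresses that background while knockdown cells still grow. The timing rests on one cell system, so run continuously supplemented wells alongside. Describe any difference as p53-dependent colony formation after transient deprivation, since stress tolerance may contribute.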